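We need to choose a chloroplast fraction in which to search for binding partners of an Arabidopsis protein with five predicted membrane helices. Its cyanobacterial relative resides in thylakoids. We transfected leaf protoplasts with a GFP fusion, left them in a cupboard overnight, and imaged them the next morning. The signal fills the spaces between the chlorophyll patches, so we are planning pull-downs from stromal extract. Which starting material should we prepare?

The cupboard matters, because those cells made the fusion in darkness. Reaching thylakoids takes import followed by delivery. Darkness permits import but can stall delivery, so even hydrophobic proteins may accumulate in stroma. A stromal image therefore fits either destination, and separating them requires light.

Before choosing a fraction, divide freshly transfected cells between growth light and darkness for 12 hours at 22 °C, during the donors' day. If light raises the fusion's chlorophyll correlation from around zero toward 0.7 while a soluble stromal marker stays distinct, prepare thylakoids. This behavior is established for only one protein, so let your plates decide.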